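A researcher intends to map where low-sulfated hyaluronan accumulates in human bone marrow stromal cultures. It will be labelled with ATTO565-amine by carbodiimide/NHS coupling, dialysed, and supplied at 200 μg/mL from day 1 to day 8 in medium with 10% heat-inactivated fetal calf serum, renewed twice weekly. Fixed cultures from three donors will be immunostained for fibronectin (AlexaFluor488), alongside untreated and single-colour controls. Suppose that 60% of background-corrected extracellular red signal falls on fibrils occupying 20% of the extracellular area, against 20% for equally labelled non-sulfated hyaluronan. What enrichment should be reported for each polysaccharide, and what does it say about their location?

Report a threefold enrichment for low-sulfated hyaluronan and a value of 1.0, meaning no enrichment, for non-sulfated hyaluronan. The sulfated material accumulates preferentially on fibronectin-containing fibrils, whereas the non-sulfated material shows no preference for them.

Enrichment is the share of signal on fibrils divided by the share of area they occupy. This gives 60/20 = 3 and 20/20 = 1, relative to an even extracellular distribution. The remaining 40% of the sulfated signal is spread over 80% of the area, so its mean intensity is six times higher on fibrils than off them. Calculate the enrichment for each donor and report the mean and spread.

Could eight days in culture leave the red signal marking released dye or breakdown products? To explain this result, those products would have to survive washing and bind fibrils only in the sulfated cultures. The coupling forms an amide bond that is stable in culture medium, and any free dye would be the same molecule in both groups, so it would not give threefold enrichment in just one. Some chain shortening is possible, but the material is renewed twice weekly, sulfation tends to slow hyaluronidase cleavage, and small fragments generally bind weakly and wash away. A somewhat shortened chain on a fibril is still sulfated hyaluronan at that location.

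The result therefore supports sulfation-dependent association of hyaluronan with the fibronectin matrix, at the resolution of light microscopy.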